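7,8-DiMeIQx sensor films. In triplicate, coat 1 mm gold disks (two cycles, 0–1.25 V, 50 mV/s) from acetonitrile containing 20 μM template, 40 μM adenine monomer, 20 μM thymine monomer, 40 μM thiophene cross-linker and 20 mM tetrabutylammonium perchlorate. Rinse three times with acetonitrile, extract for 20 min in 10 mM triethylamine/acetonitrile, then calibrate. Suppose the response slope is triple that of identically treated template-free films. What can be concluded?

Your comparison depends on the extraction opening sites that the template left in the film, so I first considered whether 20 minutes is enough. Two cycles take only 100 seconds, and with monomers at tens of micromolar the film should be very thin, roughly tens of nanometres at most. Even for a 100 nm film and a slow, illustrative diffusion coefficient of 10⁻¹² cm²/s, the diffusion time is about 100 seconds, against the 1,200 you allow. Triethylamine is in vast excess over the trapped template and competes for the hydrogen bonds holding it. Any sites that stayed blocked would tend to lower the imprinted film's slope, so incomplete extraction is an unlikely explanation for a threefold advantage.

The template could also alter film growth, giving a different thickness or accessible area. To account for your whole result, though, that would have to triple the response without any contribution from binding sites. With the same electrodes, monomers, cycling and wash, a modest difference is more plausible than one that large, and the deposition voltammograms you already collect would reveal a gross change in growth. The control also contains the same adenine and thymine groups and receives the same base treatment, so it accounts reasonably for ordinary binding to the polymer and for effects of the wash.

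You can conclude that forming the film around the template makes it about three times as sensitive to 7,8-DiMeIQx over the calibrated range, an apparent imprinting factor of about 3. The likeliest reading is that imprinting created accessible binding sites and that your extraction freed enough of them to work, so I see no reason to lengthen it. The ratio describes sensitivity and need not equal the ratio of binding affinities. Selectivity over related amines would be a separate measurement.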